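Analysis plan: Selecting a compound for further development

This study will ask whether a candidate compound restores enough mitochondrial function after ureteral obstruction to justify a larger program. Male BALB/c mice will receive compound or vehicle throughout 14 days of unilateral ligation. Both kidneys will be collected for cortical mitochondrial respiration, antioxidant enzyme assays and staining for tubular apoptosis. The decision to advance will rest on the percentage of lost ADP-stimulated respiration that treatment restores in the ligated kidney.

Reference animals. Both arms will include time-matched, sham-operated mice, sampled on the side used for ligation. Vehicle-treated shams will define normal function. The contralateral kidney cannot do so, because its isolated mitochondria lose about half their ADP-stimulated respiration on succinate. Using it would understate the loss and inflate the percentage restored. A compound could appear to give complete recovery while leaving respiration at half of normal.

Measurements. The primary endpoint will be ADP-stimulated respiration on succinate plus rotenone, per milligram of protein. Pyruvate plus malate will also be tested, but normal contralateral rates on those substrates are expected and will not validate that kidney for other endpoints.

Calculations. The analysis will proceed in this order:

1. Within each arm, we will summarize sham, contralateral and ligated kidneys as three groups, accounting for kidneys that share a mouse.

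2. We will calculate the loss as vehicle sham minus vehicle ligated.

3. We will calculate the benefit as treated ligated minus vehicle ligated. We will not use narrowing of the gap between sides, since a compound that helped both kidneys equally would leave that gap unchanged.

4. We will report 100 × benefit ÷ loss, with a confidence interval.

5. We will estimate contralateral minus sham for every endpoint. The contralateral kidney may serve as a secondary reference only where that confidence interval excludes a meaningful change, defined before unblinding.

Supporting endpoints. These will also be referred to shams. Mitochondrial glutathione peroxidase and cytosolic catalase activities rise only contralaterally, which creates or inflates a difference between sides. Contralateral tubular apoptosis is also above sham.

Decision. Conclusions about respiration will be limited to isolated mitochondria, since the impairment is not established in intact tissue. The compound will advance only if the percentage restored, calculated against shams, meets the target agreed before the study begins.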